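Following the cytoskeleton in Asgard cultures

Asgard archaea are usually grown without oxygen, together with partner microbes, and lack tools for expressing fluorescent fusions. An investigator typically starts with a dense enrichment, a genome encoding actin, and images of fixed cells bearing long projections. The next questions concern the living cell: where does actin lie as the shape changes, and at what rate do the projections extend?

Prepare two samples from one culture, a stained one for location and an unstained one for rate.

For the first, select a dye by its demonstrated labelling of Asgard cells. It is tempting to buy whichever best follows rapid turnover in eukaryotes, but even close chemical relatives behave differently here. In Lokiarchaeum ossiferum, the original FastAct (SPY650-FastAct) marks both body and protrusions, and FastAct_X and SiR-actin are very faint. Differing affinity is a likely but untested explanation.

Mix one volume of original FastAct stock into a thousand of culture, seal anaerobically on uncoated glass, and leave for a minimum of three hours. Film under anoxic gas at about 22 °C, taking 50 ms exposures with 640 nm LED light every 10–30 seconds. These are working conditions from a single species, so compare alternatives in other lineages.

The second sample is needed because labelled protrusions extend at approximately half their normal pace. Record it by phase contrast and calculate speed as length gained over elapsed time. Analysing both samples identically checks the slowdown, which is only loosely established.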